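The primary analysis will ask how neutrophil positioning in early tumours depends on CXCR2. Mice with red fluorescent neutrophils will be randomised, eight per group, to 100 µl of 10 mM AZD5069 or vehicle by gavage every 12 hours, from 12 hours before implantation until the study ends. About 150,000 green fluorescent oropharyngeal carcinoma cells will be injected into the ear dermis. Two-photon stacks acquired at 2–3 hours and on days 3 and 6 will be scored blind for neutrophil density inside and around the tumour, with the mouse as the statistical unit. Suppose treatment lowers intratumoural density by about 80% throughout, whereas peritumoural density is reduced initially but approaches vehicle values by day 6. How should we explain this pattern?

The telling detail is that intratumoural density remains about 80% lower on day 6, when peritumoural density has recovered. Fading drug activity could produce a late rebound, but it should also let neutrophils back into the tumour. Undiminished suppression there, in the same mice under continued twice-daily dosing, indicates that blockade remains effective.

We will therefore read the two compartments as differing in their dependence on CXCR2. Entry into or retention within the tumour depends strongly on it throughout. Accumulation around the tumour relies on it initially, but can later proceed through other signals, possibly leukotriene B4 or C5a. We will report treated-to-vehicle density ratios, with confidence intervals, for each compartment and time point.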